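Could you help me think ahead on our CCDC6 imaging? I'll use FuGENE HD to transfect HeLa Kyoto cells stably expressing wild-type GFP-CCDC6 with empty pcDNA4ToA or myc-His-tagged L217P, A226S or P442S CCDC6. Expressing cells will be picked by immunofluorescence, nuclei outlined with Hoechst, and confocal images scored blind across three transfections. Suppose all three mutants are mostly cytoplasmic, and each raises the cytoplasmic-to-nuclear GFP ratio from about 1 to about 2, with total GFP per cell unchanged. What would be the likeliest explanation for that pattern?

I start with how a mutant could move a wild-type protein. CCDC6 self-associates through its coiled coil, so an abundant cytoplasmic version could bind GFP-CCDC6 and hold it outside the nucleus. A higher ratio with unchanged total GFP fits redistribution, and argues against simple loss of the nuclear pool.

What else separates these cells from their controls? Empty vector matches the FuGENE and DNA exposure, but it makes no myc signal, so I would be comparing selected expressers with an unselected population. Transfection stress or rounding could therefore fail to cancel. However, doubling the ratio is a substantial shift, which I doubt these would produce in flat interphase cells with intact nuclei. Bleed-through from the cytoplasmic antibody stain is also unlikely to explain it, because that would add apparent GFP, and the total is unchanged.

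The more important difference is that the mutant cells contain extra CCDC6 as well as a mutation. Transient expression can exceed a stable reporter severalfold, potentially saturating nuclear import or binding sites. Three substitutions giving the same result make me take that seriously, although they could share a localisation defect. If tagged wild-type protein also accumulates in the cytoplasm at that dose, it could move the reporter just as far. Empty vector cannot tell me whether it does.

My likeliest explanation is that the cytoplasmic mutants form mixed oligomers with wild-type GFP-CCDC6 and retain it in the cytoplasm, consistent with a dominant-negative effect on localisation. Before attributing that to the substitutions themselves, I would add wild-type myc-His-CCDC6 and compare cells at matched myc intensity. A ratio staying near 1 would support a mutation-specific effect, while a ratio near 2 would point to overexpression or the tag. Co-immunoprecipitation of GFP with myc would then test the proposed association.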